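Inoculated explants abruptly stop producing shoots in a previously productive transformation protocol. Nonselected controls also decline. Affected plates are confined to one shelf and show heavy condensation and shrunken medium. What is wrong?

That shelf is most likely heating the plates from below, usually from a lamp or ballast underneath or from failed airflow. Water evaporates from the warm medium and condenses on the cooler lids, leaving explants heat-stressed on increasingly concentrated medium.

Transfer survivors to fresh medium on a good shelf. Confirm the cause by logging temperature at plate level on both shelves for 24 hours, since the room sensor can miss local heating. Check for changed lights, stopped fans and blocked vents.

Switch off or move the heat source, restore airflow, or raise the plates on a ventilated rack. Extra sealing will not fix the heating. Before reusing the shelf, check that spare plates stay clear there for a week, and restart any batch that has not recovered within three weeks.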